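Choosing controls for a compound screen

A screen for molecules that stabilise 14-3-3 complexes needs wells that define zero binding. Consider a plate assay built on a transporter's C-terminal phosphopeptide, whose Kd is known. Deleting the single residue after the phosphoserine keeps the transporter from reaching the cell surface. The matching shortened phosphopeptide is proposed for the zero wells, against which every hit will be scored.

Use unphosphorylated peptide for those wells, because the shortened phosphopeptide will probably bind and distort the scores. In cells, the deletion can impair phosphorylation as well as affinity, but synthesis supplies the phosphate regardless. Expect a Kd only about 3 to 25 times the parent's, possibly tighter than that of a related, working tail. At protein concentration P, the bound fraction P/(Kd + P) could therefore be substantial. Few motifs support this range, so confirm it by titration. To explain the trafficking failure, measure cellular phosphorylation separately on a phosphate-affinity gel.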